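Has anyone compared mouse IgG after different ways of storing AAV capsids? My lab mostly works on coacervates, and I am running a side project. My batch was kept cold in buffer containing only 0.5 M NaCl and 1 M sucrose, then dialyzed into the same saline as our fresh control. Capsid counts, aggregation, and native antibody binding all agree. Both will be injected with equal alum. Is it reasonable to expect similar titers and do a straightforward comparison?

Yes, that is reasonable. You would predict reduced IgG if the capsids had been recovered from poly(lysine)/poly(glutamate) coacervates, because accompanying polymer might cover epitopes or crowd antigen off the alum. Your batch never met those polypeptides, and dialysis has removed the extra salt and sugar. Go ahead with equal capsid doses on the same schedule, then assay serially diluted sera against native capsids. Report stored over fresh geometric mean titers with a confidence interval, and judge its lower end against the margin you chose before dosing.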